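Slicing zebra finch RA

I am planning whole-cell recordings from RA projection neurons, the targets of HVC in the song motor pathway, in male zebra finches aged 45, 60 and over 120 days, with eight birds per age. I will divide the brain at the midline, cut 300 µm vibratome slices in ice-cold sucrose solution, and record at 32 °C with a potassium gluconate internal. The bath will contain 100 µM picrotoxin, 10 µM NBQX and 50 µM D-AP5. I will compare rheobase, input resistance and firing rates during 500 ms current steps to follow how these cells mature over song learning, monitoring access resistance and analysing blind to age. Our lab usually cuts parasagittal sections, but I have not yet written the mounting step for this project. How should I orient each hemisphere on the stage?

The cutting angle matters most in RA when you need to stimulate its inputs, because HVC and LMAN axons arrive by different routes and a given slice may keep one better than the other. You are injecting current at the soma with AMPA, NMDA and GABA-A receptors blocked, so there is little to gain from an angle chosen to preserve either tract.

The plane could still matter if it determined which neurons stayed healthy enough to patch. With long dendrites all pointing one way, a bad angle could kill the larger cells or trim them enough to raise input resistance, and that could masquerade as an age effect as the arbors change. RA projection neurons, though, have fairly compact dendrites radiating in several directions. I would expect some trimming in any 300 µm slice, with no particular penalty for parasagittal sections at normal patching depths.

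RA also contains different populations, with dorsal cells tending to project to respiratory areas and more ventral ones to the syringeal motor nucleus. A parasagittal slice displays that dorsal to ventral extent, so it does not force you to sample just one group. Interneurons will be present whichever way you cut, and you would distinguish them by the usual soma size and firing properties. Heavier myelin will make cells harder to see in your adults, but rotating the block is unlikely to cure that.

I am therefore confident that your lab's usual orientation suits this experiment. The midline cut also gives you a broad, flat face that is easy to reproduce across all 24 birds, and RA should be recognizable under transmitted light as a rounded nucleus in the caudal arcopallium.

Glue each hemisphere with its medial cut face down on the stage and its lateral surface up, and cut 300 µm parasagittal slices parallel to that face.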